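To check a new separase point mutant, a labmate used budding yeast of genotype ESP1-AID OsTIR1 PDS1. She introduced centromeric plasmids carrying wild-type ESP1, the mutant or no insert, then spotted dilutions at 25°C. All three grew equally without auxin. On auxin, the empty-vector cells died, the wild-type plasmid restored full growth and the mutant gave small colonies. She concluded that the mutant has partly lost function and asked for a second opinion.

Her conclusion is sound. Poor growth can signal increased separase activity when securin is partly depleted, because those cells may already have more unrestrained enzyme than they tolerate. Here the degron is on separase itself, and securin is untouched. Auxin removes an essential protein, and supplying the wild-type version restores growth, so the cells are plainly limited by too little separase.

This is ordinary complementation. A mutant that is harmless without auxin and rescues only partly with it supplies less function. She should report partial loss of function and show the three strains together.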